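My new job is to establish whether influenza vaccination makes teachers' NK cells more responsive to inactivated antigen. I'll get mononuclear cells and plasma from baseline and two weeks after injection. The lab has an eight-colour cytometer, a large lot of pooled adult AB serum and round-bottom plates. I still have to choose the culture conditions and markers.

One of those supplies has an immune history of its own. Anything that brings a ready-made response to every well can dominate a readout and make different samples look the same.

The pool's anti-influenza IgG can do that to CD107a and CD25, leaving me with a false negative. CD25 also needs type I interferon, but shows no detectable reliance on IL-2, so it could miss improved T cell help.

I'll therefore measure IFN-γ at 18 hours in 10% intact or protein G-depleted serum from that lot, separating donors by cytomegalovirus status. Since findings vary between groups, I'll confirm that depletion lowers the two surface markers and preserves IFN-γ. Antibody effects get their own CD107a assay, with paired plasmas on identical baseline cells, analyzed by vaccine type with no direction assumed.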